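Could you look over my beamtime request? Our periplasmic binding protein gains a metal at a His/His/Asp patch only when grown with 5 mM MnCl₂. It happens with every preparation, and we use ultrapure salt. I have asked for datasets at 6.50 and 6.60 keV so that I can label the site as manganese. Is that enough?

No. Add 9.60 and 9.70 keV on the same crystal, at low dose. Stray zinc can dominate such a site despite pure reagents and reproducible salt dependence, and half zinc would still leave a roughly threefold manganese jump. Also take a fluorescence spectrum at about 12 keV and straddle the edge of every other metal it reveals. In each anomalous map, multiply the site-to-sulfur peak ratio by sulfur's f″ (0.8 near Mn, 0.4 near Zn). Label the site manganese alone only if good data show this value jumping at no competitor's edge.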